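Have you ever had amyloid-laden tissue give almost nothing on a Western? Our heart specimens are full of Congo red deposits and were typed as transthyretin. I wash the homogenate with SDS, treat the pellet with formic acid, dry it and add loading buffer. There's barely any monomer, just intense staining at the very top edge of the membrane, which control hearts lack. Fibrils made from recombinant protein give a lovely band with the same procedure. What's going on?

My best bet is that the transthyretin is in that top band, still too aggregated to enter the gel. Unlike recombinant fibrils, cardiac deposits are years old, embedded in matrix and possibly cross-linked, so a single formic acid treatment may not release them.

Try freeing the fibrils first. Wash minced tissue in Tris buffer with calcium, digest overnight at 37 °C with about 5 mg/mL collagenase and EDTA-free protease inhibitors, then pellet. Extract half overnight at room temperature in 8 M urea, 2% SDS and 100 mM DTT. Treat the rest with formic acid, dry completely and dissolve immediately in the same buffer to limit reaggregation. Don't boil in urea. More monomer with less top staining means solubilisation was the problem.

If the top band persists, try repeating the acid before blaming covalent cross-links. Three rounds of 90% formic acid, freezing and lyophilising can release bacterial curli from gut tissue, but this may not carry over to transthyretin. Compare zero, one and three rounds on equal aliquots, blotting the wells too.

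Run the SDS wash alongside your extracts, because transthyretin amyloid can partly dissolve in SDS. If it's there, switch to saline washes. Include a secondary-only strip to exclude immunoglobulin trapped in the deposits.

Check your antibody's epitope as well. Cardiac deposits often consist largely of C-terminal fragments starting around residue 50, which an N-terminal antibody misses. A Tricine gel and 0.2 µm membrane will help capture them.

If the material still won't run, compare specimens by dot blotting guanidine extracts or by mass spectrometry after trypsin digestion.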